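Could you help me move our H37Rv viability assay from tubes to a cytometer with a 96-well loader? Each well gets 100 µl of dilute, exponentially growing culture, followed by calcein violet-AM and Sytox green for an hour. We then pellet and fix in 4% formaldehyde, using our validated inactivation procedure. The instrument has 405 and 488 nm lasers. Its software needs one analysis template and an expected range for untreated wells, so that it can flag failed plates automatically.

Most people would start with automatic quadrants on an unstained well and accept 60–70% live, allowing for the waxy wall and the fixative. That would let faulty plates through. Calcein enters readily and both dyes withstand fixation, so enter about 90–95% calcein-only and 0–5% Sytox-only as your expected range.

Build the template with polygons:

1. Enclose over 95% of unstained events as double-negative, and take your calcein threshold from them.
2. Open a dual-stained untreated well and carry the live gate's Sytox limit around the entire live cluster. This matters most, because healthy cells have a green background that unstained cells lack.
3. Outline dual-stained, heat-killed cells as dead, leaving the remaining upper region as double-positive.
4. Check spillover with single stains, and confirm that wells containing 0, 25, 50, 75 and 100% killed cells read accordingly.

When a plate is flagged, inspect the gate and the inoculum's age first. Week-old cultures drop to roughly three-quarters calcein-only as cells turn double-positive. The range rests on one laboratory's chemostat-derived cultures, so verify it in your medium before locking the template.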